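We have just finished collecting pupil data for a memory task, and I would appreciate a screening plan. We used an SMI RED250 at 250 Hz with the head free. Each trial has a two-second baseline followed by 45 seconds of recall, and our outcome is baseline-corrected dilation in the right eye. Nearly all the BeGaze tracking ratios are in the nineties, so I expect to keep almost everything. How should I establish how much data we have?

SMI's tracking ratio treats blink-labeled time as though nothing were lost, and there appears to be no ceiling on how long a labeled blink can last. Scores in the nineties can thus conceal many seconds without a pupil.

1. Export timestamps, diameters and event labels, and work on the unsmoothed right eye.
2. Count samples with a diameter above zero and no blink label. Divide by 250 for measured seconds, then by 45 for recall coverage.
3. Drop trials whose longest blink exceeds 5,000 ms, and inspect the remainder for low coverage.
4. Require each baseline to have at least 200 valid samples and no blink over 500 ms, since it affects every corrected value.
5. Trim 100 ms from both sides of blinks, finish cleaning, and recount for usable seconds.
6. Report median and minimum measured and usable seconds, plus exclusions by rule.

Be prepared to lose a substantial share, possibly a third or more. These thresholds are practical choices with little evidence behind them, so tune them to your own blink and coverage distributions.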